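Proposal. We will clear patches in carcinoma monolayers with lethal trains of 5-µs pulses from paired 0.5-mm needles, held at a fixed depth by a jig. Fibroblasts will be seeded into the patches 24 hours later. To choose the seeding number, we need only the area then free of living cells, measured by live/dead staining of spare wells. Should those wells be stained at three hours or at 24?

Review. Inconsistent needle placement would be most reviewers' objection, but the jig deals with that.

I did pause over a single reading taken a day after injury, because recovery can conceal the original damage. Electroporation lesions can shrink overnight, probably as dead cells lift and neighbours spread, which inflates a lethal threshold calculated from the border. Reports are mixed, so anyone seeking that threshold should stain at 2–4 hours and check a time course.

You, however, want the space available on the day of seeding. Shrinkage may well occur, but it cannot make a measurement taken at that moment wrong. Nor do you need the enlarged cathode and anode-side measurement used against field-distorting bubbles at about 100 µs and above, since matching needles serve at 5 µs. Keep your electrodes and stain at 24 hours.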